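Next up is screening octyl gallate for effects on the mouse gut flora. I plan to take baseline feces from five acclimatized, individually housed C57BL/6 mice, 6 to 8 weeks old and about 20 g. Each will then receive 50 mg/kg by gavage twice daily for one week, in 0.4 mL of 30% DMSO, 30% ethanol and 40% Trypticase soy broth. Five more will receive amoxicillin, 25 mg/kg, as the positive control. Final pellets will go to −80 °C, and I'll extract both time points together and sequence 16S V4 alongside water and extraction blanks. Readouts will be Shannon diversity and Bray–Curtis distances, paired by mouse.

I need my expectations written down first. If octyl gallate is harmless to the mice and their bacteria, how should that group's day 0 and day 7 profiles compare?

Let's start with what each mouse receives apart from the octyl gallate. Each 0.4 mL dose contains 0.12 mL of ethanol, about 95 mg, and 0.12 mL of DMSO, about 130 mg. For a 20 g mouse, we get roughly 4.7 g/kg of ethanol and 6.6 g/kg of DMSO. Twice daily, that becomes about 9.5 and 13 g/kg per day for a week.

Is that enough to matter? A single ethanol dose of that size is a heavy binge for a mouse, and we are giving fourteen, at a concentration that irritates the stomach, alongside a large DMSO load. We should expect sedation, reduced feeding, weight loss and gut injury, with deaths possible. Much of the ethanol is absorbed before the colon, but altered food intake, motility and mucosal condition still change the fecal community. The broth adds only a few milligrams of nutrients against grams of daily chow, so we can largely dismiss it.

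Now, would our comparisons reveal this? Pairing removes differences between mice, but day 0 is untreated and day 7 carries the compound, solvents and gavage together. The blanks track contamination, and amoxicillin shows that we can detect a disturbance. Neither isolates the vehicle.

So we should write down that day 7 will probably differ from day 0 even if octyl gallate is harmless. We expect Bray–Curtis distances beyond ordinary weekly drift, while Shannon diversity may fall or change little. We could not attribute that shift to the compound, and some mice may not finish the week. Before dosing, we should replace the vehicle, for example with a 0.5% methylcellulose suspension at about 0.2 mL, and add a vehicle-only group on the same schedule. A harmless compound should then produce changes from baseline similar to that group's.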